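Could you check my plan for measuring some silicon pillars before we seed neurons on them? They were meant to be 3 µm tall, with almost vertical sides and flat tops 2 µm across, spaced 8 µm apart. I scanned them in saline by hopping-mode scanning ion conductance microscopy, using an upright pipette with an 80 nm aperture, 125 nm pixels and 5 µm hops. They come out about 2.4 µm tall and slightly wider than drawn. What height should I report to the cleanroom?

Report the measured height, about 2.4 µm, after the usual calibration check.

An upright pipette can miss a steep structure whose apex is no wider than the aperture and much smaller than a pixel. The walls barely obstruct the current, so the pipette carries on toward the substrate. Your pillars, however, have flat tops 2 µm across, which is 25 apertures or 16 pixels. Each top faces the pipette and stops it just as the floor does, so your vertical scans are suitable.

1. Level each image by fitting a plane to the floor between pillars.
2. Take the median height of each central plateau, leaving out the edge pixels.
3. Subtract the median height of the nearby floor.
4. Confirm the vertical scale on a known step, then report the mean and spread across pillars.

Some extra width is expected from the pipette's finite size, and it does not lower the plateaus. If the calibration holds, tell the cleanroom that the pillars are about 0.6 µm short.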